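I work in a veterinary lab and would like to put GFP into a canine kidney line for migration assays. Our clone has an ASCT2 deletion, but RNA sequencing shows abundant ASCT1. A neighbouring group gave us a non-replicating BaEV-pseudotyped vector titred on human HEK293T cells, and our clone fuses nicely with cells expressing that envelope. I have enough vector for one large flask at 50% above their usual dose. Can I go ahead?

Please spend a little on a pilot first. Their titre mostly reflects human ASCT2. Human ASCT1 supports strong fusion yet can give a thousandfold lower effective titre, which an extra 50% cannot cover. Mouse ASCT1 works well, so neither species predicts your dog cells. Test several doses on your clone alongside HEK293T cells and, for background, identically treated cells lacking both receptors. Count about 100 positives, subtract background, and scale up only at a dose that delivered enough. If none does, use VSV-G, which needs neither transporter.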